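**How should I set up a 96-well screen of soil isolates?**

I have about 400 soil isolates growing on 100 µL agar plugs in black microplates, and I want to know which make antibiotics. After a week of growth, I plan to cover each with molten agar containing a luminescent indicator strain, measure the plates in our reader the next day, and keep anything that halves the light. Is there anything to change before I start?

**Best answer**

Yes, add the indicator in broth. In agar, cells can die above a strong producer yet survive as a glowing ring at the wall, apparently because hydrophobic antibiotics diffuse poorly. Your reader sums the well, and with full signal at least a thousand times background, even 1% survival can hide a hit.

Grow the indicator to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, dilute 1:100 in nutrient broth, and add 100 µL per well. Incubate humidified at 30°C. Read at 24 hours, and again at 48 for slower producers.

Drop the halving rule too, since nonproducers can dim the indicator just by competing with it. Using indicator-free blanks, call a hit only when:

Signal ≤ blank mean + 4 × blank standard deviation.

Run triplicates with indicator-only wells, and check that this cutoff separates known nonproducers from a known producer of a hydrophobic antibiotic. Recover hits from an indicator-free replica and confirm them independently. The screen misses weak producers and cannot rank potency.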